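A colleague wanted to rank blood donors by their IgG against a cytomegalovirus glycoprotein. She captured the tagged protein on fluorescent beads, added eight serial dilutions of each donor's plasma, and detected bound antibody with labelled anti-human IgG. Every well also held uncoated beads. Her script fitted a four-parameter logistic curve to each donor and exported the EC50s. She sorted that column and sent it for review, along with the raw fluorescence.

These readings arise from each donor's own mixture of antibodies, and different plasmas can level off at heights that are orders of magnitude apart. An EC50 locates only the midpoint of its own curve, so a curve a hundred times lower can receive the same rank. She should overlay the unscaled curves. If the plateaus differ widely, she should subtract the uncoated-bead signal and rank donors by area under the curve across one common log-dilution range. Even a near-plateau reading at 1/100 may serve. An independent quantitative assay can confirm which ranking to trust.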